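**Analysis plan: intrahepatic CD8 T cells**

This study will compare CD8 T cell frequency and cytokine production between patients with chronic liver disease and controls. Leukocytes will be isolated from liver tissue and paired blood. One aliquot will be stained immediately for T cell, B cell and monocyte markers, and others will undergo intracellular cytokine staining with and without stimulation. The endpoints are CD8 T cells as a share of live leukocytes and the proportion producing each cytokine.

**Population.** CD14 will occupy a separate channel and will not be used for exclusion. Hepatic CD8 T cells can display it, probably through myeloid contact, and those that do produce more cytokine. Because their share ranges from a few percent to nearly half, dumping them could create or conceal a group difference.

**Gating.** After Fc blocking, we will select scatter-defined lymphocytes, strict singlets, and live, CD45-positive, CD19-negative, CD3-positive, CD8-positive events. A fluorescence-minus-one control will then define CD14 positivity.

**Estimates.** Both endpoints will include all CD8 T cells. For each donor, we will report the fresh CD14-positive fraction, f, and the cytokine-positive proportions with and without CD14, p and q. The total response is fp + (1 − f)q, which a dump would understate by f(p − q). Unstimulated values will also be shown.

**Verification.** We will check for doublets by comparing size, CD45 and T-cell receptor staining between subsets. Prevalence differs between laboratories and may be low here, so we will tabulate f alongside age, dissociation method and freezing.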